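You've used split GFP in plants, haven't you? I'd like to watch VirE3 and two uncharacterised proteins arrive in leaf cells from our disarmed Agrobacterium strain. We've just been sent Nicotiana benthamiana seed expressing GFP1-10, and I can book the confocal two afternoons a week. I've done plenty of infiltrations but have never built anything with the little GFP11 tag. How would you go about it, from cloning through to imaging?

I haven't done bench work myself, but split GFP is established for Agrobacterium delivery into these leaves. I'd get VirE3 working first while cloning the other two.

1. Sow the seed now, allowing four to five weeks. Check the line by infiltrating a T-DNA expressing a GFP11-tagged mCherry, which should give green signal in red cells.
2. Add GFP11 at each protein's N-terminus with a short glycine and serine linker. It's only 16 residues, so it fits on a primer. Keep the native C-terminus free because it carries the export signal in VirE3, and probably in your candidates too.
3. Express the fusions in the bacterium from a vir promoter on a compatible broad-host-range plasmid. Keep them outside any T-DNA, or plant expression will masquerade as delivery. Sequence them and check expression after induction, using a small epitope beside GFP11.
4. Prepare controls with untagged bacteria and with each fusion in a virD4 or virB mutant. Internally tagged VirE2, as published by Shen Pan's lab, is a good positive control to request.
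5. Resuspend at an OD600 of 0.5 to 1 in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 to 200 micromolar acetosyringone. Leave for three hours, infiltrate samples and controls into the same leaf, and keep plants at 20 to 22°C.
6. Start imaging at about 48 hours, staggering infiltrations so each confocal afternoon also covers 24 and 72 hours. Mount discs in water, lower surface towards the coverslip, excite at 488 nm and collect at 500 to 530 nm, with chlorophyll in a separate channel.

Expect faint signal, and check both the cell periphery and nuclei. Avoid the syringe mark, where autofluorescence is convincingly green, and score several plants at fixed settings. Fluorescence takes time to develop, so you'll see accumulation rather than the moment of entry.

If a candidate stays dark, try an internal loop or tandem GFP11 copies, although repeats can impair export. CyaA is a more sensitive fallback for simply proving delivery. Try it at each end in separate constructs, since some type IV substrates are delivered well only with CyaA at the C-terminus. That may not hold for a tag as small as GFP11, but test a C-terminal version before calling either candidate negative.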